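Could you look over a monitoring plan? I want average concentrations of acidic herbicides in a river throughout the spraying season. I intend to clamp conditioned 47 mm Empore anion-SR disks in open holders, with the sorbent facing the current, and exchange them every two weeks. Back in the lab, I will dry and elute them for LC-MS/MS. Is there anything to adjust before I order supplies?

Each result comes from herbicide accumulating on a disk that must then survive retrieval, drying and elution. Bare disks can begin to weaken after about a week in river water. Their extracts may still measure satisfactorily, but processing becomes difficult. The evidence is anecdotal and confined to laboratory exposure.

Covering is cheap, so put a 0.2 µm polyethersulphone (PES) membrane over each disk. It retains almost none of these herbicides, adds no noticeable lag and gives you a sampler usable for about two weeks. Bare disks can also equilibrate sooner and vary more, which works against averaging.

Set the exchange interval by your fastest-equilibrating compound. Even under a membrane, mecoprop, dichlorprop and fluroxypyr may accumulate nearly linearly for only about ten days.

Should you need bare disks, first compare their durability with covered ones in your river at 4, 7 and 14 days. Then try presence-or-absence screening over one to four days, a window still unproven outdoors. For your seasonal averages, order a membrane for every disk.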